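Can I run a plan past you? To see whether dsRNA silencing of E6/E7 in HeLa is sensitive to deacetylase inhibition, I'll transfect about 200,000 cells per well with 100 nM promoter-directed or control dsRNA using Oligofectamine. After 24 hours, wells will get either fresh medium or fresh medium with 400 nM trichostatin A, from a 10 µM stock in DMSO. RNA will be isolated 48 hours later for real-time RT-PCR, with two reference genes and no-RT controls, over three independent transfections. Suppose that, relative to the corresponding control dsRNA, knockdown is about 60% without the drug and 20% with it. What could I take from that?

Going from 60% to 20% knockdown looks like silencing that needs deacetylase activity, but let me check what else those wells receive. Getting 400 nM from a 10 µM stock is a 1 in 25 dilution, so that's 4% DMSO for 48 hours, against none in the comparison wells. People usually aim for about 0.1%. At 4%, I'd expect HeLa cells to slow or stop growing, change transcription and chromatin state broadly, and quite possibly start dying.

Does normalising to control dsRNA rescue it? That cancels a solvent effect on baseline E6/E7, but it can't cancel an effect on silencing itself, which is exactly what you're measuring. Reference genes and repeats won't separate the two either.

I'd make a 400 µM stock, dilute it 1 in 1,000, give the comparison wells 0.1% DMSO with both dsRNAs, and check viability. As planned, you could only say that trichostatin A plus 4% DMSO weakens knockdown, and you couldn't attribute that to deacetylase inhibition.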